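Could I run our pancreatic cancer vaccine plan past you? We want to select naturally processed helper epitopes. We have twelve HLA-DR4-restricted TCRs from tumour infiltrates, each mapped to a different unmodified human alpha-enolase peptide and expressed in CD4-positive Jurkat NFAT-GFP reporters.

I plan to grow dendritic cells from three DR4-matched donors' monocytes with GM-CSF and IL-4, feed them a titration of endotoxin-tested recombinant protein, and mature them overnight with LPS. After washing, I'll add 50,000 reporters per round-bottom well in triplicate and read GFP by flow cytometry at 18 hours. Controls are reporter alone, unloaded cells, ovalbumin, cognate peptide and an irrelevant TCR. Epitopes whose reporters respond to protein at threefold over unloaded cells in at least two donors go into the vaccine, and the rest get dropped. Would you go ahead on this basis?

Several parts of this assay suit your question well. The TCRs recognize unmodified peptides, so missing citrullination or phosphorylation in the recombinant protein should not matter. Endotoxin testing and LPS maturation make differences in dendritic cell activation an unlikely explanation for a response. Cognate peptide will show whether each reporter works and whether each donor's DR4 subtype can present its target.

The difficulty is the unloaded control. Alpha-enolase is an abundant glycolytic enzyme that human dendritic cells make themselves, with the same sequence as your antigen. Cytosolic proteins reach class II compartments through autophagy, and dying cells in the culture supply more. Your unloaded cells may therefore already display the epitopes you want to find.

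An efficiently processed epitope could then activate its reporter strongly without added protein, rise little on feeding, and fail the threefold rule. One that appears only under heavy loading could pass easily. You would risk discarding some of the best naturally processed epitopes, and the error would recur across donors. Ovalbumin does not solve this, because those cells also contain enolase. Reporter alone and the irrelevant TCR might reveal the raised baseline, but they would not establish its cause, and your rule would still divide by it. Blocking HLA-DR would show restriction without proving which antigen was responsible.

I would go ahead only after changing the baseline to enolase-depleted dendritic cells from the same donors. Knock down ENO1 early in differentiation, confirming protein loss and preserved viability and peptide presentation, since glycolysis may suffer. Then score both ordinary unloaded cells and protein-fed cells against that baseline, keeping epitopes supported by either comparison. Because depletion will be incomplete, a persistently high signal should count as unresolved rather than negative. I am confident that endogenous presentation is a real risk to your selection rule, although I cannot predict how many of the twelve it will affect.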